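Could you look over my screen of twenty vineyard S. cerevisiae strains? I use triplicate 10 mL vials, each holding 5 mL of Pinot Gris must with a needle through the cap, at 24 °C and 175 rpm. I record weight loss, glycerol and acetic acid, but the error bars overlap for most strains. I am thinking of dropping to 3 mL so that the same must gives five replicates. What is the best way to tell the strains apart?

Keep 5 mL and switch off the shaker. No tested alternative is more repeatable. Shaking probably varies the oxygen supply, and it can push the coefficient of variation (CV) for acetic acid beyond a quarter of the mean.

Your present setup tends to give less acetic acid than still vials. Shaking 3 mL would reverse that, lifting it and acetaldehyde well outside wine ranges while worsening the scatter. Average CO2 curves would give no warning, since they can still match larger shaken fermenters.

Reports from other groups are mixed, so confirm the change first:

1. Ferment four strains in six replicates, both still and shaken, with 2 × 10⁶ viable cells/mL and 26G vents.
2. Weigh two or three times daily, and compare products once sugar falls under 1.5 g/L.
3. Take CV = 100 × standard deviation / mean for each strain and trait, and average over strains.
4. Sum kinetic and metabolite CVs separately. Rerun the screen in the lower-scoring condition, provided total CO2 loss has a CV under about 3%.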